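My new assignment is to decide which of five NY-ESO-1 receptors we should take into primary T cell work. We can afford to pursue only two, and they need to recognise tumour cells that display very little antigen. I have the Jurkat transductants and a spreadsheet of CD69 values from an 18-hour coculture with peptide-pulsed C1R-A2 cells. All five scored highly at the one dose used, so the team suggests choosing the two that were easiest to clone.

I should repeat the comparison with a 4-hour readout before we drop any candidate. Our choice depends on sensitivity, and 18 hours lets inefficient receptors reach the same CD69 plateau as efficient ones. We could spend months on a receptor that needs around tenfold more peptide. The spreadsheet tells me only that all five work.

After verifying similar CD3 levels and ligand binding per CD3, I will titrate the peptide, using triplicates of 100,000 transductants with 50,000 presenting cells. Vehicle, receptor-negative and plate-bound anti-CD3 controls will finish alongside them. Any line that lags on anti-CD3 needs investigating before I blame its receptor.

From viable CD20-negative events, I will take CD69 brightness and the positive fraction. Dividing each candidate's dose for a common response by the best candidate's dose gives my shortlist. For persistent ties, I can measure CD3ζ phosphorylation.

Since four hours is only a lightly tested starting point, a preliminary run at 2, 4, 6 and 20 hours should confirm that the leader is detectable and still rising. The primary cells will later need their own time course.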